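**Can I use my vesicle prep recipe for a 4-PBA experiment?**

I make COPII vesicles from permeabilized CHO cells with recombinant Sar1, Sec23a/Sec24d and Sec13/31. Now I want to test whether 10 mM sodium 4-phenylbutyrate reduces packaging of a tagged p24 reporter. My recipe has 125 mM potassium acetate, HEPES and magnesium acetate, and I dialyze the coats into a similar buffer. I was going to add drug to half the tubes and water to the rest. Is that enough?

**Best answer**

Change the anion first. Your result now depends on the Sec24 B site, where arginines hold the carboxylate of either the p24 signal or 4-PBA. Acetate occupies that same spot in human Sec24a crystals grown in 500 mM acetate, and your recipe has over twelve times as much acetate as drug. It could be reducing capture before you add anything, leaving a smaller drug effect to see. That part is conjecture, as it might bind too weakly at 125 mM.

I would do this:

1. Put the coat stocks in 500 mM NaCl buffer without acetate.
2. Permeabilize and do the first wash with your existing recipe.
3. Do the last wash and the budding reaction in 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2. Note that the magnesium salt changes too.
4. Give the controls 10 mM NaCl instead of water, and include no-coat tubes.
5. Blot for your reporter and syntaxin 5, which Sec24d captures without using the B site. Compare the reporter-to-syntaxin 5 ratios with and without drug.

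Under these conditions, budding works and 10 mM 4-PBA cuts p24 packaging roughly in half. The advice comes from that successful use, with no head-to-head test to say what you gain or lose by leaving acetate. Don't reach for glutamate as a supposedly safe alternative, because it is a carboxylate as well.

If you must stay with your recipe, divide three membrane batches between it and a matched chloride version. Run drug, NaCl and no-coat tubes in both, normalizing as above. Matching baselines with clear, similar inhibition mean you can keep acetate for this assay. A lower baseline or weaker inhibition in acetate means you should switch, even though a general anion effect could explain it as well as competition. No inhibition in either means the assay needs troubleshooting.

Otherwise, keep your old buffer for routine preps and do the drug experiment in chloride.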